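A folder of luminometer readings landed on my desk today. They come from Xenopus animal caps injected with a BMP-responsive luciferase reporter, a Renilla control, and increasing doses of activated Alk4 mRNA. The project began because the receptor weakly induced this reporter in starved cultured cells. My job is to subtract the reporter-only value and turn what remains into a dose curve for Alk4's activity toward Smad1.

These readings arise from two sources feeding one reporter: the caps' own BMP receptors and any direct action of Alk4. Intact caps have strong BMP signaling, unlike the starved cultures. Subtracting the control assumes that this contribution stays fixed, yet Alk4 could commandeer the type II receptors it depends on.

What my subtraction really gives is direct output minus endogenous signal lost. With Smad2 available as the preferred substrate, direct output may be slight. I must therefore keep negative values, and even zero could conceal two opposing effects.

I'll plot Renilla-normalized values against dose and request caps with BMP receptor knockdown as a low reference. Above all, I want a suppressing dose, if there is one, repeated with added type II Activin receptor mRNA, plus that mRNA alone. A rebound beyond the partner's own effect would favor competition, although stronger Alk4 activity could explain it too.

Luciferase also reflects downstream events, including competition for Smad4, so I'll ask for a phospho-Smad1 blot before placing the effect at the receptors.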